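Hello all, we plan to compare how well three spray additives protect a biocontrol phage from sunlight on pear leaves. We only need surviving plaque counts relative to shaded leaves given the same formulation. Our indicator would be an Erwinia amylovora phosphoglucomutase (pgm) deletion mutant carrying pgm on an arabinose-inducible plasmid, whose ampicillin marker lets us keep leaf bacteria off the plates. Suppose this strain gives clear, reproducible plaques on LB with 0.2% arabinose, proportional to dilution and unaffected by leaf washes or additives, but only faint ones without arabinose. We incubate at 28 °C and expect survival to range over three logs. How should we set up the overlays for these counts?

Your result will be a ratio of plaques from sunlit leaves to plaques from shaded leaves carrying the same formulation. If the engineered indicator plates phage somewhat less efficiently than wild type, that factor should cancel, so you do not need to match a wild-type titre.

The faint plaques without arabinose make sense if pgm is needed to build the surface sugars that the phage uses. With 0.2% arabinose, you already have clear, reproducible plaques proportional to dilution. That argues against patchy induction or plasmid loss being a practical problem, and gives no reason to change the strain or retune the inducer.

Now think about how the two sets of plates will differ. Sunlit samples will be diluted less, so they will bring more leaf material and additive into the overlay. Leaf sugars could in principle repress the promoter, and additives could hinder adsorption, but you have said that neither washes nor additives affect the plaques. Ampicillin should hold back most of the extra leaf bacteria.

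The sunlit phage will also carry DNA damage that the shaded phage largely lack. Some of it may be repaired by the host, and light-driven repair could make counts depend on how long plates sit on the bench. This would not cancel in the ratio, although it is easily limited. Repair that proceeds in darkness is simply part of survival as this host measures it.

A three-log range is an ordinary dilution problem, provided that the series includes undiluted wash for the weakest samples.

I would use standard double-layer LB plates with ampicillin and 0.2% arabinose in both layers, adding these after the agar cools. Grow the indicator with both supplements, mix a fixed amount of log-phase culture with each tenfold dilution, and pour duplicate overlays in about 0.6% agar. Incubate at 28 °C and count plates with roughly 30 to 300 plaques. My two precautions are to plate each sunlit sample alongside its shaded partner using the same culture, and to keep the plates dark from pouring onward. I am confident this will rank additives that differ appreciably.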